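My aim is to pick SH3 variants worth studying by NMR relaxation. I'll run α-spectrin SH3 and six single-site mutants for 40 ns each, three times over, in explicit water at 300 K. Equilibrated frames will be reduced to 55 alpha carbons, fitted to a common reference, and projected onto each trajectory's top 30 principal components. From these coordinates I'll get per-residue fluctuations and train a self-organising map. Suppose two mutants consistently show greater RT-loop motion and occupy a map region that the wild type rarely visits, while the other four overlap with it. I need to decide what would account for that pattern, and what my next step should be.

Your RT-loop signal passes through a few steps where motion could be lost. Reducing to alpha carbons leaves behind side-chain movement and some peptide-plane rocking, but preserves loop displacement. Fitting removes overall translation and tumbling, and the rigid beta core should keep it from transferring much motion between regions.

Keeping 30 of 165 components then discards most of the dimensions, but these carry the smallest fluctuations. In a small folded domain, the retained components should hold roughly 80 to 90% of the variance, including any substantial loop movement. To create your pattern, truncation would have to remove a large wild-type loop motion, which is precisely what PCA retains. Unfiltered fluctuations will readily confirm this.

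At the map, scores from separate PCAs would be incomparable because their axes differ. Your per-residue calculation implies reconstruction into Cartesian coordinates, however, and those share your common reference. Use these, with each trajectory's mean restored, and that concern disappears.

The likeliest explanation is that the two mutations loosen packing or hydrogen bonds restraining the RT loop, letting it reach conformations that the wild type rarely samples. Consistency across three runs and the four unaffected mutants support this. Inspect the loop contacts in representative structures, then take both mutants to NMR alongside the wild type and, ideally, one unaffected mutant. Confirm folding by HSQC and measure nitrogen-15 R1, R2 and heteronuclear NOE. Expect lower RT-loop order parameters if the extra motion reorients amide bonds faster than tumbling, and add relaxation dispersion if R2 suggests slower exchange.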